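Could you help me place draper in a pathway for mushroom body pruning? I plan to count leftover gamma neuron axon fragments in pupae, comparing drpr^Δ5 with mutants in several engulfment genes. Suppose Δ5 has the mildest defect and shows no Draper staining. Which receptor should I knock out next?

Most people would try a related receptor, but blank staining doesn't establish a null. Δ5 brains stain negative, yet adult heads give Western bands matching short Draper isoforms. The frameshift drpr^CR1 keeps short isoforms too. Whether Δ5 retains activity during pruning is unsettled.

Start by blotting pupal brains with the C-terminal antibody 5D14, alongside wild type. Then count fragments in Δ5 over a deficiency, Δ5 homozygotes and wild type. If the deficiency worsens pruning, first try deleting the coding region, confirm protein loss, and score that line before choosing another receptor.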